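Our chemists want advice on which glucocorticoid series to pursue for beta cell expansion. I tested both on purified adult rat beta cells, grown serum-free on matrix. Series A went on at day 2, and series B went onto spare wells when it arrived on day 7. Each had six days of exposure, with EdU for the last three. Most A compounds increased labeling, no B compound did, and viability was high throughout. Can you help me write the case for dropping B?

You can't rank the series yet, because chemistry and culture age changed together. By day 6 these cells can lose their ability to proliferate in response to glucocorticoids without any drop in viability. Tell the chemists that B gave no increase when started on day 7 and that this is inconclusive. On a fresh preparation, start both series, vehicle and methylprednisolone on day 1, renew every three days and label identically. If you need a later readout, keep treating, since recruitment continues for about two weeks. Choose your series from that run.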